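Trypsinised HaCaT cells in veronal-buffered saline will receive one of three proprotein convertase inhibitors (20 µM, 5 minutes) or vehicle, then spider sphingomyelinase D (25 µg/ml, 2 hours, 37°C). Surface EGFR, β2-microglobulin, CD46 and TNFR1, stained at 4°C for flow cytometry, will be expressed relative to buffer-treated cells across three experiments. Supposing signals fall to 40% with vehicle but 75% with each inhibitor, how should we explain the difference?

Let's imagine that we called this protection and were wrong. Our buffer reference would not reveal an inhibitor raising surface protein by itself, so the enzyme might still remove 60% from a higher starting level. To finish at 75%, that level would have to be 75 divided by 40, or nearly 1.9 times normal. We would need that near doubling within two hours, in saline, for four different proteins. TNFR1 turns over quickly and might accumulate somewhat, but unstimulated EGFR, CD46 and the class I complexes carrying β2-microglobulin generally turn over across many hours. Recovery from trypsin occurs in the reference cells too. Altered baseline turnover is therefore unlikely to explain much of the gap.

We could also be wrong about the target, since 20 µM inhibitor might affect something besides convertases. Agreement among three compounds makes that less likely, particularly if their chemistries differ. There is also a coherent route to the result. Sphingomyelinase D cleaves lipids, so any protein cleavage must come from the cells' proteases, and convertases such as furin activate metalloproteinases including ADAM10 and ADAM17. Inhibition would leave already mature proteases working, which fits incomplete protection, although these measurements do not identify the convertase substrate involved.

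We should read the difference as real, partial protection, most likely because convertase activity supports the metalloproteinase shedding triggered by the enzyme. Loss falls from 60 to 25 percentage points, so the inhibitors prevent roughly 60% of it. The remainder could reflect existing mature sheddases, incomplete inhibition or internalisation. Inhibitor-only samples would quantify any small baseline shift, while released ectodomains and the precursor and mature ADAM forms would test the proposed mechanism directly.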